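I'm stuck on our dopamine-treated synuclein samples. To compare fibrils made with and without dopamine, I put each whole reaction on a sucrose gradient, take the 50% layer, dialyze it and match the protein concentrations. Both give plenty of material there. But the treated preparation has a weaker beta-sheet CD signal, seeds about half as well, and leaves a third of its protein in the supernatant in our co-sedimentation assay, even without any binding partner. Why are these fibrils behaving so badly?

Your treated preparation is probably a mixture of fibrils and dopamine-induced oligomers or other nonfibrillar aggregates. Oxidized dopamine stabilizes synuclein species with little beta-sheet that seed poorly. Dense synuclein oligomers can reach the same 50% layer as fibrils yet resist pelleting in plain buffer, so matching total protein could simply give you fewer fibrils.

To check whether yours behave this way, spin the dialyzed preparation under your co-sedimentation conditions, then examine pellet and supernatant by EM, CD and SDS-PAGE, alongside the untreated sample.

- Round particles and an SDS-resistant ladder or smear in the supernatant support oligomers. Pellet and wash both preparations twice in sucrose-free buffer, at 100,000 × g for 30 minutes, then rematch concentrations. In future, pellet and quantify the fibrils straight from the reaction, and run the supernatant on the gradient if you want to separate oligomers from monomer.
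- Mostly monomer, confirmed by size exclusion, suggests that the fibrils shed protein during dialysis. Remove sucrose by dilution and pelleting instead, and use them immediately. Respin an aliquot the next day to see whether shedding continues.
- Short fibrils in the supernatant call for a longer or harder spin, though shortness alone wouldn't explain the weaker CD and seeding.

Dopamine products interfere with A280 and BCA, so match concentrations by amino acid analysis if possible. Overestimating protein would weaken both CD and apparent seeding.

If washed fibrils still differ after sonication to similar lengths, you have good grounds to suspect that dopamine changes the fibrils themselves, which proteinase K digestion patterns can test.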